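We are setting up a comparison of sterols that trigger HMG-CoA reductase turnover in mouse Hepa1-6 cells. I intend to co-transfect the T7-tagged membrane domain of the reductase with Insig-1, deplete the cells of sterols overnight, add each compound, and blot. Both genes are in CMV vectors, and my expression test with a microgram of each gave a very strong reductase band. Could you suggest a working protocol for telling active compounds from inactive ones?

Begin by bringing reductase expression down. Insig-1 connects it to endogenous ubiquitin ligases, and extraction also relies on the cell's own proteins. Too much reductase can outstrip these, so an active sterol may look inactive however much Insig-1 you supply.

1. Put the reductase under a moderate promoter and retain CMV for Insig-1. Try SFFV U3, comparing it directly with CMV in Hepa1-6, because promoter strength depends on the line. Cutting the CMV plasmid dose may help, but a faint band can still come from a few overloaded cells.

2. Establish the reductase dose before touching Insig-1. A reasonable starting series is 50 to 500 ng per well in six-well dishes, with filler plasmid keeping total DNA equal. Choose the smallest amount that gives a dependable measurement.

3. Now vary Insig-1. Pick a dose that supports a sterol response while preserving the untreated band. Too much effector can cause loss without ligand and blur selectivity.

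4. Include an unrelated T7-tagged protein in the same vector as the reductase. For each compound, the fraction remaining is (reductase treated / reductase vehicle) divided by (control treated / control vehicle).

5. Measure that fraction at several reductase levels using 25-hydroxycholesterol, with the wild-type membrane domain as your known sensitive substrate. A stronger response at lower expression means the higher level concealed degradation. Compare compounds where the response has plateaued, and call none inactive unless this positive control works.

6. Confirm the hits by pulse-chase, which separates faster destruction from reduced synthesis.

The promoter advice rests on qualitative observations with a different protein pair in HeLa, and overload is the likely explanation rather than a proven one. Let step 5 decide, and keep your present construct if it passes. It will also suit Insig-1 co-immunoprecipitation, provided you do not read binding as proof of turnover.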